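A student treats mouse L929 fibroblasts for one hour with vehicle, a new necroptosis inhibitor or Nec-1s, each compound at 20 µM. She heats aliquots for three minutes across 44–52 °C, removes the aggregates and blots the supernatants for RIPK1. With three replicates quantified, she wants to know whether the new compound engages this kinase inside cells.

Each band measures protein that escaped aggregation, so a stabilizing ligand moves the curve toward higher temperatures. Inferring absent binding from an unmoved curve fails for endogenous RIPK3, whose reference inhibitor GSK′872 gives no detectable shift. Here the protein is mouse RIPK1, which Nec-1s does stabilize, so the usual analysis applies.

Normalize each series to its lowest temperature, fit a sigmoid, and calculate ΔTm as the treated midpoint minus the vehicle midpoint. Check that Nec-1s responded, then read reproducible stabilization by the new compound as evidence of cellular RIPK1 engagement.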